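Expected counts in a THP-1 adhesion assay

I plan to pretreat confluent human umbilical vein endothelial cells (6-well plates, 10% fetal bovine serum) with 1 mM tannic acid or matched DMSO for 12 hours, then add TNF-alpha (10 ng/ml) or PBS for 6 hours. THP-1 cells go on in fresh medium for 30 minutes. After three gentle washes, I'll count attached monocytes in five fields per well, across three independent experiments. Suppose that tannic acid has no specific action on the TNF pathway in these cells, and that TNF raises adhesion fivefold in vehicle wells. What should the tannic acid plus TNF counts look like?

Let's convert the dose into mass first. Tannic acid is about 1,700 g/mol, so 1 mM is 1.7 mg/mL. Medium with 10% serum contains roughly 4 mg/mL of protein, including about 40 micromolar albumin. We are therefore adding a powerful protein precipitant at around 25 molecules per albumin. Could serum mop it up? It will bind a good share, probably forming a haze or precipitate, but even 90% binding would leave 100 micromolar, and tens of micromolar can already harm cultured cells. What remains can coat and cross-link the endothelial surface for twelve hours. Polyphenols also oxidise in medium and generate hydrogen peroxide, adding to the injury.

Next we add TNF at only 10 ng/mL. If the tannic acid is still present, some of that cytokine may be bound or carried into precipitates before reaching its receptor. Fresh medium for the THP-1 step limits direct exposure of the monocytes, but it cannot restore the endothelium or the missed stimulation.

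Our fivefold rise needs living cells that make E-selectin, ICAM-1 and VCAM-1. Injured cells will do that poorly, and any that wash away take their monocytes with them. Tanned cells may even stay attached while dead, so an apparently intact sheet would not reassure us. Damaged surfaces could trap some monocytes, but that sticking would be largely independent of TNF.

So we should expect tannic acid plus TNF counts well below the fivefold vehicle response, probably near or below the unstimulated baseline, patchy, and similar to tannic acid plus PBS. That would look like strong anti-inflammatory activity despite there being no specific action. Before interpreting it, we should titrate over roughly 1 to 30 micromolar, wash before adding TNF, and check endothelial coverage and live/dead staining at 18 hours. Imaging is preferable to MTT here, because tannic acid can reduce the dye itself.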